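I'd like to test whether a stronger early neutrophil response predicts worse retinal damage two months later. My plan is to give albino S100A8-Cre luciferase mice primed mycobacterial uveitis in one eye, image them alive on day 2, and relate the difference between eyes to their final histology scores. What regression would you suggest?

A quick regression could wrongly suggest that early inflammation is unrelated to damage. Your predictor is the trouble, since live S100A8-Cre imaging misses this neutrophil-rich inflammation too often to trust.

Change to LysM-Cre, whose modest contrast tops out near day 2. Include baseline images and primed PBS shams. For each mouse, subtract uninjected eye flux from injected eye flux and divide by head fur flux. Then fit an ordinal regression of histology score on that value, describing the predictor as relative myeloid signal without claiming neutrophil specificity.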